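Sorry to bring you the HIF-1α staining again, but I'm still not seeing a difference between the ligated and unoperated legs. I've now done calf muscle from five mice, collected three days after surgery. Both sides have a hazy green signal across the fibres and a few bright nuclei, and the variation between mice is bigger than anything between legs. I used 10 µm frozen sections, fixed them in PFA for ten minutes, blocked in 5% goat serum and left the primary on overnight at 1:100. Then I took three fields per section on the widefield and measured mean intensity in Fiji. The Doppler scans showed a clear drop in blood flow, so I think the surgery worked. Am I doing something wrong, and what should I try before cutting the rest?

Your protocol is reasonable, but I suspect you're mostly measuring background. Muscle autofluoresces green, and whole-field intensity buries a nuclear signal like HIF-1α. I'd work through these before cutting more:

1. Check the haze with unstained and secondary-only sections. If both glow, move to far-red. If only the secondary control does and your primary is mouse, you're detecting endogenous IgG, so use a Fab block or a rabbit monoclonal.
2. Test the antibody on mouse cells with and without 1 mM DMOG for four hours. You should see clear nuclear induction, ideally lost with Hif1a knockdown. Otherwise, replace it.
3. Add 0.2% Triton for ten minutes after fixation if you aren't permeabilising, and titrate from 1:100 to 1:500.
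4. Measure the percentage of positive nuclei using a DAPI mask across the whole section, since ischaemia is patchy. Exclude necrotic areas and compare legs within each mouse. You can try this on existing images if they include DAPI.
5. Consider collection. HIF-1α degrades within minutes in oxygen, while delays after death make both legs hypoxic. Freeze promptly and fix sections without prolonged drying.

The Doppler supports your surgery, but day three may be past the peak. If the controls work and the legs still match, try 6 to 24 hours, or give pimonidazole at 60 mg/kg an hour before collection to map hypoxia directly.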